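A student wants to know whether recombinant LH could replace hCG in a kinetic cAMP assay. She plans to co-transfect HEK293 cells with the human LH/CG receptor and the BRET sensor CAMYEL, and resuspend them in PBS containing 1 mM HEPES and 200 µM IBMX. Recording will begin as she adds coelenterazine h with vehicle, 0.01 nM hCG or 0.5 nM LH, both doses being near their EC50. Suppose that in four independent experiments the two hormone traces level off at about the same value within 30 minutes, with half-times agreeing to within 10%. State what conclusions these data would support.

CAMYEL changes shape when it binds cAMP, reducing energy transfer between its luciferase and fluorescent protein, so the BRET ratio follows intracellular cAMP in real time. IBMX slows cAMP breakdown, and the vehicle trace reveals baseline drift, including any caused by adding substrate at the start. Each hormone trace therefore describes cAMP building up during continuous receptor stimulation.

Matching plateaus could be misleading if both hormones drove the sensor to saturation, since different cAMP levels would then look identical. Here, however, both doses are near their EC50, giving roughly half of the maximal signal, so the sensor has room to report a difference. The similar plateaus are expected from choosing equally effective doses, and the agreement in half-times adds the evidence that the responses develop at a similar rate.

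The data thus support the conclusion that 0.5 nM LH and 0.01 nM hCG produce cAMP responses of similar size and time course in these cells, reproducibly across four experiments. LH is about fifty times less potent on a molar basis, so the substitution requires that higher concentration. The conclusion applies to the conditions tested, namely about 30 minutes of continuous exposure with IBMX present, and does not extend to maximal responses, recovery after washout or other signalling pathways.

For this kinetic assay, she can reasonably use 0.5 nM recombinant LH in place of 0.01 nM hCG.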